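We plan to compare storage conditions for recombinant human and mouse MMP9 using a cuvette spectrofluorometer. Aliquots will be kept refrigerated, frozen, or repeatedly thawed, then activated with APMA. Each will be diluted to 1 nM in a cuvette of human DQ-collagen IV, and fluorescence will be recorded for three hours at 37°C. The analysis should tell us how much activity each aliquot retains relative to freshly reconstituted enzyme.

A hasty report could declare every mouse aliquot ruined, including those that are still active. Human MMP9 digests human DQ-collagen IV at 1 nM, but bench experience says to expect no usable signal from mouse MMP9, even when it cleaves other substrates. The fresh mouse reference would then be flat too, leaving nothing to divide by.

The storage comparison will therefore use DQ-gelatin, which both enzymes cleave.

1. Activate each aliquot with APMA overnight at 37°C.
2. Add it to 25 µg/ml DQ-gelatin, starting at 1 nM for mouse enzyme and 0.25 nM for human enzyme.
3. Record for 30 minutes at 485 nm excitation and 520 nm emission, and run a no-enzyme cuvette at the same settings.
4. Fit the initial slope, working at doses where rate is proportional to enzyme concentration.
5. Calculate activity as (sample slope − blank slope) / enzyme concentration.

Retained activity will be each aliquot's value as a percentage of the fresh reference from the same species. Storage recommendations and decisions to discard stock will rest on these gelatin rates.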